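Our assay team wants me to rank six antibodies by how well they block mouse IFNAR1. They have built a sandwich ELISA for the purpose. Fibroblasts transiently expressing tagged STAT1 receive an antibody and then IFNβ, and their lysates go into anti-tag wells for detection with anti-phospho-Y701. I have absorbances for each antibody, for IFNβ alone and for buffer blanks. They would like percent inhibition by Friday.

The usual calculation subtracts the buffer blank and compares each well with IFNβ alone, which assumes that complete blockade leaves no phosphorylation. Yet abundant transfected STAT1 can be phosphorylated with no receptor present. My plate would capture that protein too, making induction look small and an excellent blocker look feeble.

I need a pilot plate with wild-type and IFNAR1-knockout cells, both resting and stimulated, at several plasmid doses. I'll add vector-only and untransfected cultures and check input lysates by blot. If knockout signal increases with STAT1 dose, I can't blame type I interferon released after transfection.

The plate may turn out clean. Tagged STAT1 behaves well in some human lines, the fibroblast evidence is mostly qualitative, and why laboratories disagree is unresolved.

If there is background, I'll switch to capturing endogenous STAT1 from untransfected cells, since reducing expression is an unproven fix. With R as phospho-Y701 divided by total STAT1, percent inhibition is 100 × (R with IFNβ − R with IFNβ plus antibody)/(R with IFNβ − R untreated).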